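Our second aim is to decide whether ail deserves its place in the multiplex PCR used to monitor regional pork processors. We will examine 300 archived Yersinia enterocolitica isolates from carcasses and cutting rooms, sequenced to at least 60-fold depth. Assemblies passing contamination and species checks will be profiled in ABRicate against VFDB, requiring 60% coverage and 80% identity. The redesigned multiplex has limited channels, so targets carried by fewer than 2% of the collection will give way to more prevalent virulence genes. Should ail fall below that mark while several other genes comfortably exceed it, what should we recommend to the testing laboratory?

Fewer than 2% means at most five of 300 isolates. That would surprise me, because pigs are the main reservoir of pathogenic Yersinia enterocolitica, and those lineages normally carry chromosomal ail. A collection dominated by biotype 1A could truly lack it, but first I need to know whether no ABRicate hit means no gene.

Sixty-fold depth and assembly checks make widespread loss of a short chromosomal gene unlikely. Losing the virulence plasmid in storage would not remove ail, and 60% coverage is forgiving.

The identity threshold depends on what the gene is compared with, though. ABRicate searches nucleotides, and its VFDB set holds representative sequences, so a gene shared across a genus may be represented by another species. The ail of Y. pestis and Y. pseudotuberculosis is substantially diverged from that of Y. enterocolitica, enough that an 80% cutoff could reject it. If that is the installed reference, nearly every true carrier could be scored negative. Other virulence genes with closer references would still be found, making the run look healthy, and neither species nor contamination checks would object. I am not certain which allele this installation contains, but I would suspect this before believing that ail is almost absent from pork isolates.

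I would settle it by searching the assemblies with a Y. enterocolitica ail sequence, running a known positive 4/O:3 genome through both that search and the original pipeline. If the original misses the control, its prevalence figure is meaningless. If the validated search still finds five or fewer carriers, the rarity is real and the channel rule can be applied, recognizing that commoner genes may mostly be marking biotype 1A.

My recommendation to the laboratory would be to keep ail until that check is done. A low count from the planned screen alone would not justify replacing it.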